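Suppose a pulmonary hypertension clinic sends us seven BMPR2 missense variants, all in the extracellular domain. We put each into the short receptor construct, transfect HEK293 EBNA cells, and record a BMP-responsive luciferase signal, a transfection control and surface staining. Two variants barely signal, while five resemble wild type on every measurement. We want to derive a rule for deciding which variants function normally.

Most people would first divide variant signal by wild-type signal and accept ratios near one. Consider what produces those signals.

Below saturation, model the transfection-corrected reading in host h as

R(v,h) = B(h) + G(h) × F(v,h) × Q(v).

B is background, G is the wild-type signal above background, F is the relative amount of properly folded surface receptor, and Q is its relative signalling ability. Wild type has F = Q = 1, so

(variant − empty vector)/(wild type − empty vector) = F(v,h) × Q(v).

Background and gain cancel, but F still depends on the host. A production line might hold F near one for a receptor that folds poorly in endothelium, making both signalling and staining look normal. Binding-defective controls have low Q everywhere and cannot expose this. A mild folding mutant can.

We must therefore remeasure our five variants in endothelial cells and an unrelated non-production line, calling them normal only if both pass them against local benign and pathogenic controls.

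Masking rests on little evidence, and this folding model is unproven. Check it by matching assays and comparing surface-to-total ratios and glycan maturation across hosts.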